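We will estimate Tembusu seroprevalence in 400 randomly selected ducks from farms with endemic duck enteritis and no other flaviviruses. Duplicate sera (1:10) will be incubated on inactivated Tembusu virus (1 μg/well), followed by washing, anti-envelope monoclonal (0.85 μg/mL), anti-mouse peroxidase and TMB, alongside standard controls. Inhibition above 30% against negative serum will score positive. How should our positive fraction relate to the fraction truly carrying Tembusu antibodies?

Let's start with what makes a well score positive. Duck antibodies have to occupy the monoclonal's envelope epitope, or sit close enough to obstruct it, and stay there through the wash. Less monoclonal then binds, and we see less colour.

Could antibodies to the endemic duck enteritis virus do that? It is a herpesvirus, unrelated to Tembusu, so we have no reason to expect a shared epitope. Even at high titre, those antibodies should wash away before we add the monoclonal. The convincing source of cross-blocking would be another flavivirus, and these farms have none.

We might also wonder about general stickiness from serum at 1:10. To create a false positive, it would have to remove more than 30% of the signal remaining with negative serum, which already contributes the ordinary serum background. With a wash between serum and monoclonal, that should be uncommon.

In the other direction, we could miss ducks that have only just seroconverted or whose titres have waned. However, the envelope protein is a major antibody target and we are barely diluting the serum, so most antibody-positive birds should block well beyond the cutoff.

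So we should expect our positive fraction to approximate the fraction truly carrying Tembusu antibodies, with no meaningful inflation from duck enteritis and only a few borderline birds misclassified. With 400 randomly selected ducks, our 95% sampling margin is at most about five percentage points either way.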